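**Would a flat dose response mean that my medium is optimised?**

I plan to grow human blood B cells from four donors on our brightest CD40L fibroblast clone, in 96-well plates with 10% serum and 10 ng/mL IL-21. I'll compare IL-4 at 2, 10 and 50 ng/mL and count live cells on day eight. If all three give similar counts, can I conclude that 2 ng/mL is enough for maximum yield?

**Best answer**

Every arm of your comparison contains the ingredient being judged. A design like that tells you whether more differs from less, but it can't tell you whether some is better than none. If an additive has most of its effect below your lowest dose, the curve looks flat whether that effect is good or bad. Its effect can also depend on another stimulus that you have held constant.

Your additive is IL-4, and your constant is strong CD40L. In this kind of culture, as little as 1 ng/mL IL-4 can lower viability and yield, and high CD40L expression makes the loss worse. So three matching counts could be three equally depressed counts, and you would adopt a poor recipe believing that it was the best available. You could conclude only that the dose matters little between 2 and 50 ng/mL.

Add wells with no IL-4, replicated for every donor, and record viability alongside absolute live counts. If you have a dimmer clone, run it with and without IL-4 too, because the evidence on feeder strength comes from very few lines. I would expect the wells without IL-4 to beat all three of your doses. Since you only want cell numbers, make 10 ng/mL IL-21 alone your starting recipe.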